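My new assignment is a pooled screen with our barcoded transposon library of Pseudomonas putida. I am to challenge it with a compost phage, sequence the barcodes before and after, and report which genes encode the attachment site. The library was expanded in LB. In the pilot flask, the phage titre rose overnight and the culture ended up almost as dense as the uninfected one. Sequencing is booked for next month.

A barcode becomes enriched only if its owner outgrows the rest, and my pilot suggests that almost everybody survives. A rising titre shows that some cells get infected. If most display little receptor in LB, losing it brings hardly any advantage, and deeper sequencing will do little to help.

Before thawing the library, I will follow the parent's optical density for 24 hours, starting at 10⁵ CFU/mL, with no phage or one phage per cell. I will compare LB with MOPS acetate medium containing calcium and iron. I want visible clearing and a small ratio of infected to uninfected curve area.

Whichever medium delivers that will be used for the library preculture, the challenge, the phage-free control and every retest. I will match growth phase too, since overnight cells can have a different surface. Real receptor hits should lose adsorption and regain it on complementation.

The support for switching media is narrow, and laboratories report mixed outcomes. I will check that a pilot flask really clears before paying for reads.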